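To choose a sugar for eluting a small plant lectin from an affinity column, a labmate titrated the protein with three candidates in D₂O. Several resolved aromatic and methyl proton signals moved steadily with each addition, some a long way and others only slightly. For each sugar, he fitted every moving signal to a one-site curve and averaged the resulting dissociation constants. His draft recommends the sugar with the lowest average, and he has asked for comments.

Replace each average with one Kd fitted jointly to that titration's protons. Small or nearly straight shift curves can give extreme constants, and averaging lets these reorder the sugars. A joint fit favors the larger, more reliable changes and is established for proteins.

Use δ = δ₀ + Δδmax·L/(Kd + L) with sugar concentration L in excess, giving each proton its own δ₀ and Δδmax. If Kd approaches the protein concentration P, replace the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. A sugar giving only straight lines cannot be ranked.

Keep the individual fits as diagnostics, plotting log Kd against the largest observed shift change. If the large, saturating shifts agree, rank the joint values, showing the individual spread and replicate or bootstrap intervals. If they conflict, check pH and referencing, and report apparent constants by proton.

Finally, redo the ranking with each proton removed in turn. Claim only orders that hold, identify any proton that flips one, and confirm an important choice by calorimetry.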